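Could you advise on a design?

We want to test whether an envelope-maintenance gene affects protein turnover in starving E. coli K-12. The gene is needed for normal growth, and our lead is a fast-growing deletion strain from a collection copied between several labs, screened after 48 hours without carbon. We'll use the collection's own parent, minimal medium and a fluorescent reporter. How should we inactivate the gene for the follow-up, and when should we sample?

Most people would worry about strain background, but using the same parent takes care of that. What catches my eye is a mutant that grows better than it should after being cultured so often. Whenever cells carry a load, their less encumbered relatives tend to replace them. You can see this after gene editors are delivered with polyethylenimine: the edited share can shrink, probably because those cells received the most toxic reagent and get outgrown.

In your stock, the advantage could come from a second mutation that restores fitness while leaving the turnover defect. A clean deletion might then die well before 48 hours, and you could mistake death for reduced turnover.

I can't say that it will in your bacterium. In budding yeast, though, fresh end3Δ cells die extensively during 16 hours in rapamycin, which a probably suppressed library strain withstands. So plan for a sick remake. Compare a new deletion with the stock and parent for known null phenotypes, and count viable cells early and late in starvation. If the new strain dies, use inducible degradation or depletion just before removing carbon, and confirm that the protein is gone. Then sample at the earliest time when controls show measurable turnover and depleted cells are still alive.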